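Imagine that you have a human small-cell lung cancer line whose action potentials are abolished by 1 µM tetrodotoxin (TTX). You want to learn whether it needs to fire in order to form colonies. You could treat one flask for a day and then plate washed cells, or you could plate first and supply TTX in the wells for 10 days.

Question 1. Why might treating only the flask mislead you?

Washing removes this reversible blocker. In excitable mouse small-cell lung cancer cells, that schedule can increase colonies, although uninterrupted block suppresses them.

Question 2. Will human cells show that increase?

It is a risk, but it has not been established. To check, compare vehicle, washout and continuous TTX, with identical washes and equal viable cell numbers.

Question 3. Which schedule should you choose?

Your question concerns growth while firing is blocked, so supply TTX in the wells for all 10 days.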